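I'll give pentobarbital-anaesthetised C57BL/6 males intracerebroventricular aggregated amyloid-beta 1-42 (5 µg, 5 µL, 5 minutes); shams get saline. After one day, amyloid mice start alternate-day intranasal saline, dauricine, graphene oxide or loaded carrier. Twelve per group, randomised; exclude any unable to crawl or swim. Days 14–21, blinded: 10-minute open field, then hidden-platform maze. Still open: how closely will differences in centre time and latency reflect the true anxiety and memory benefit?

Centre time and escape latency both depend on movement, so the first consideration is whether injection injury could masquerade as anxiety or poor memory. To bias the comparison, it would have to differ between groups and persist for two weeks. All groups undergo the same anaesthesia and injection, treatments are randomised, and grossly impaired mice are excluded. Pentobarbital sedation and ordinary surgical effects should be long gone by day 14, leaving any residual injury mainly as scatter.

Amyloid or treatment could also alter activity more subtly. However, explaining an illustrative latency change from 40 to 25 seconds by speed alone would require swimming 60% faster. That is unlikely in this model, which generally spares gross motor function, and it would be obvious in the tracking records.

Differences in centre time and latency should therefore reflect anxiety-like behaviour and spatial learning reasonably closely in direction and approximate size, with little motor distortion. Centre time will probably be the noisier measure. Similar open-field distance and swim speed across groups, with path length following latency, would confirm this from the same recordings, and the plan can proceed as described.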